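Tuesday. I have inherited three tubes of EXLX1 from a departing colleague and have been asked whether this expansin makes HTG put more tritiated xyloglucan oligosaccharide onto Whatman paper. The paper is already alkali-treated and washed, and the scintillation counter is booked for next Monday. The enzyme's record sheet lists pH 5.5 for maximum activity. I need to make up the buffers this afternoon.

What I need is the widest gap between expansin and control, and the record sheet cannot tell me that. At 5.5 the gap all but closes. It should be widest at 4.5 and middling at 6 and 6.8, though the evidence is slim, so I will try all four. I will divide blank-corrected counts with EXLX1 by those without it and use whichever pH reliably gives the biggest ratio, well clear of background. Every reaction gets 0.33 mg/ml bovine serum albumin, since otherwise mere protein might help HTG. Expansin's own effect outlasts excess albumin.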